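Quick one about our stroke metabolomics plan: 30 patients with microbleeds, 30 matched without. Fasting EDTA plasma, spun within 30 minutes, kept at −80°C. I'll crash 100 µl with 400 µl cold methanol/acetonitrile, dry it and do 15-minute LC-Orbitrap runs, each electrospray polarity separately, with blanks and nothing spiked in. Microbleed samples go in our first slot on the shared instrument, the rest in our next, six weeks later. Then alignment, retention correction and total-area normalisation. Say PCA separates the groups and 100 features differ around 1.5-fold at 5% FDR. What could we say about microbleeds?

Follow one metabolite that has exactly the same concentration in a patient and their matched control. In both tubes it spends up to half an hour with blood cells, then is separated and frozen. In the control tube it may wait six weeks longer, but at −80°C most metabolites barely change in that time, so storage is unlikely to produce 100 differences.

It is then thawed, extracted, dried and injected, and here its two histories part. From the microbleed sample, it meets the column, solvents and source as they are in your first slot. From the control, it meets them after six weeks of other people's samples, fresh mobile phases and perhaps cleaning and recalibration. It elutes beside slightly different neighbours, competes with different contaminants for charge and divides differently between protonated and sodium forms. Its peak area can easily shift 1.5-fold. Among thousands of features, only a few percent need do that to give your entire result.

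Alignment and retention correction fix where peaks appear, and total-area normalisation removes a shared scaling factor, but these response changes are specific to each compound. Blanks reveal background without measuring response, and you have no internal standards or common sample linking the slots. Because every case is in one batch and every control in the other, statistical batch correction cannot separate disease from run date. The FDR doesn't protect you either, since batch differences are real differences in signal.

You could therefore say nothing reliable about microbleeds, as both the PCA separation and the 100 features could readily appear with identical groups. Keep the plasma frozen and extract and run all 60 in randomised order in one slot, roughly 30 hours of sample injections plus controls. If you need two slots, put 15 matched pairs in each. Add labelled internal standards and inject aliquots of one pooled plasma throughout.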